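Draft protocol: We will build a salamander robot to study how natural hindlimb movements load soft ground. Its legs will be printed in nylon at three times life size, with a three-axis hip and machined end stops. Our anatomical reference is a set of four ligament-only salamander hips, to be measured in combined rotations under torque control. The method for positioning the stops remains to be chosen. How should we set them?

Comments: A permanent design limit is about to be derived from a small reference set. Such a set records only what those individuals did under that test. Others may go further, and hardware built to the recorded extremes makes the shortfall impossible to see.

If the four hips dictate your stops, the robot may be unable to finish a natural backward stroke. You would then attribute the ground forces of a clipped stride to salamanders.

Removing muscle does not guarantee a range that contains living movement. An ordinary walk can need roughly 20° more hip extension than the most mobile of a few cadavers gives, and those cadavers can be over 40° apart. This comes from scant evidence, with no confirmed cause, so simply adding 20° is no assurance.

1. Obtain whole-stride bone poses from walking salamanders, preferably by biplanar X-ray, in the robot's axes.
2. Place the stops outside those poses, checking all three rotations together.
3. Until you have them, make the stops adjustable, with travel beyond the cadaver endpoints guided by the spread among specimens.
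4. Run at both measured and widened settings, log contacts with the stops, and report whether the ground forces change.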